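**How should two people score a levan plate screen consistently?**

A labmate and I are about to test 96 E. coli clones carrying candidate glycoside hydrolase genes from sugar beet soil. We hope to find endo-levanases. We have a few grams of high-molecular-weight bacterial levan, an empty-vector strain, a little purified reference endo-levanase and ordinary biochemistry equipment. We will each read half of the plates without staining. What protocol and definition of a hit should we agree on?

**Accepted answer**

Define a candidate hit as any clone with a turbid zone, a clear zone or both, judged against the empty vector. The familiar rule of picking only clear halos can lose excellent clones, since levan that has been cut only partway can scatter more light than the starting material.

First, dialyse the levan to remove small sugars and add it to LB agar at 5 g/L, with 0.5 mM IPTG if your vector needs it. Apply overnight cultures as 5 µL drops, including the empty-vector strain. Add a 5 µL drop holding about 20 µg of reference enzyme. After a night at room temperature, fill in separate score columns for turbidity and clearing. The reference may show both, with haze surrounding a transparent middle, whereas a good clone may show haze alone.

Next, confirm the hits by thin-layer chromatography. Punch out agar from below the growth, from each zone, from its edge and from a distant spot, and take control plugs as well. Liquefy the plugs at 100°C and put 0.5 µL of each on silica, with standards of levan, fructose, sucrose, 1-kestose and nystose. Working in a fume hood, run the plate twice in a 90:65:15 mixture by volume of chloroform, methanol and water. Reveal the sugars by dipping it in 3% urea and 1 M phosphoric acid in water-saturated butanol, followed by 10 minutes at 120°C.

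Intact polymer will not migrate. A ladder of oligosaccharides supports an endo-enzyme, provided that the distant and control lanes lack it. Fructose by itself points towards an exo-enzyme, but extended endo-digestion also yields fructose and disaccharide, so follow ambiguous clones over time in liquid. Compare confirmed hits by initial reducing-sugar release.

Try all this on one plate before committing the library. The evidence covers just one enzyme and levan pairing, and other levans, longer incubation, secretion or exo-activity could change the appearance.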